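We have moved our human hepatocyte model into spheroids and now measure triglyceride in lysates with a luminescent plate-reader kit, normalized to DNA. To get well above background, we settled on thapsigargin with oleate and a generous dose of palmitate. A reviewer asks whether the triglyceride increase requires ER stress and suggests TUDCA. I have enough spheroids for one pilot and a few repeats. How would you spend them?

Spend the pilot on lowering palmitate stepwise, with a fatty-acid-only partner at every dose. Generous palmitate can erase a chaperone's apparent benefit whichever instrument reads the lipid, so your present recipe could mislead the reviewer.

Try 0, 50, 100 and 200 µM alongside a constant 25 µM oleate. At each dose, measure normalized triglyceride without drugs (F), with 1 µM thapsigargin (S), and with 500 µM TUDCA followed by thapsigargin (R). Include TUDCA without thapsigargin to reveal effects on baseline storage. If readings approach background, pool more spheroids per sample.

Work out (S − F)/S to see how much of the triglyceride the stressor supplies. Where S is convincingly above F, use (S − R)/(S − F) to express rescue. Devote your repeats to the lowest such dose. I would expect 0 or 50 µM, but that guess comes from limited monolayer evidence.

Watch DNA content for cell loss, and reserve spheroids to check that TUDCA reduces CHOP and spliced XBP1 near 4 hours. Since TUDCA has additional effects, describe any rescue as supporting ER stress involvement at that dose.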